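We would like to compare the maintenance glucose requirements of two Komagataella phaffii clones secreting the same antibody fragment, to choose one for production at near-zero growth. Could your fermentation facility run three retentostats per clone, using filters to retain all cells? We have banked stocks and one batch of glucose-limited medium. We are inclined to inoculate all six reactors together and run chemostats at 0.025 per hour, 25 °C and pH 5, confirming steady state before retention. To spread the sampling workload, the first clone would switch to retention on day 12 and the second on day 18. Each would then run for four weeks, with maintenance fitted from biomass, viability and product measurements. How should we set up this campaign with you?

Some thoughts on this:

The main thing to settle is whether the six extra days in chemostat could affect the second clone. At 0.025 per hour, day 12 corresponds to about 7.2 volume changes and day 18 to 10.8. Less than 0.1% of the starting liquid remains in either case, so both should pass an ordinary steady-state check. With a doubling time of about 28 hours, they will have completed roughly 10 and 16 generations. That is also little time for a new mutant to take over, since even a 10% growth advantage would enrich it only about 1.5-fold in the extra days.

Changes that need no mutation are more troubling. Under prolonged glucose limitation at low growth rates, K. phaffii can switch towards elongated, pseudohyphal growth, and that state can persist through later divisions. Your dilution rate is in the range where this happens, and the switched fraction can keep changing while biomass and residual glucose look steady. The second clone could therefore enter retention with a different population, and because the filter keeps every cell and growth slows towards zero, that difference would not wash out.

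Altered morphology could affect secretion, viability counts and energy demand, all of which feed your fit. Near zero growth, maintenance is approximately glucose supply divided by viable biomass, so a 10% error in viable biomass moves the estimate by about 10%. Since every replicate of one clone would have the longer history, replication could not separate that effect from a real clone difference. Your shared medium batch, by contrast, treats both alike.

I would run three pairs, each containing one reactor of each clone, inoculate the pairs three days apart from identically prepared precultures, and switch every reactor on its own day 12 after confirming steady state. Check morphology by microscopy at the switch and during retention. I am unsure how large the bias would be, but confident that this schedule removes the confounding while still spreading your sampling.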